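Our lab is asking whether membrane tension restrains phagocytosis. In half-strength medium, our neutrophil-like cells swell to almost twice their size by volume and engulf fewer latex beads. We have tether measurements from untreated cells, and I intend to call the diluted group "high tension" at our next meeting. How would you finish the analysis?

Call that group "hypotonic" until you have compared tether forces in the same cells before and after dilution, with an isotonic exchange as a control. Doubling volume takes about 60% more area, which these cells can probably supply by unfolding wrinkles without sustained tightening. Reduced uptake therefore cannot establish higher tension.

Not every lab finds the same response, so check yours at the time uptake falls and report the force ratio's confidence interval. If force stays level, investigate shape and osmotic effects, using confinement in normal medium to help distinguish them.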